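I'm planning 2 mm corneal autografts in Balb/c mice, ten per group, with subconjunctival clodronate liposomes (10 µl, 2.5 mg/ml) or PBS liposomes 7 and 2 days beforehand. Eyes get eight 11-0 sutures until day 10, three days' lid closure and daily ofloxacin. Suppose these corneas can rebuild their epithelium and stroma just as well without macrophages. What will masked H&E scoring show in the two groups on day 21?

The main way the groups could differ despite your premise is if clodronate injured epithelium or keratocytes directly. Each injection delivers 25 µg, roughly 0.1 µmol, so the bleb starts at a nominal 7–10 mM. However, most of that is encapsulated and goes to phagocytes. Leaked clodronate is highly charged, enters other cells poorly and should wash out over hours, whereas surgery comes 48 hours after the last dose. To affect day 21, it would have to cause lasting limbal or stromal damage, which is unlikely at this exposure.

Timing could also matter. Epithelium should cover the wound within about a week, and removing the sutures leaves eleven days for their irritation to settle. Macrophages begin returning over roughly one to two weeks, so a late endpoint could miss a temporary delay, but under your premise there is no such delay to miss.

I would expect similar epithelial and stromal scores in both groups, with incorporated grafts, continuous stratified epithelium and a comparable, still remodelling scar at the junction. Clodronate eyes may have fewer mononuclear cells and vessels, so score those separately from structural repair.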